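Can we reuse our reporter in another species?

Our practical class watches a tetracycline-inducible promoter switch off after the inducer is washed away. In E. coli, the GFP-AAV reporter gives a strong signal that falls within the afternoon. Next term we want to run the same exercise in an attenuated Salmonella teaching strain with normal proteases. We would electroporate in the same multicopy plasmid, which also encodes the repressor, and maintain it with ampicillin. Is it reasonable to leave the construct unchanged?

It is, so keep what you have. The move that calls for rethinking an AAV degradation tag is from a plasmid to a single chromosomal copy. Protein supply then drops, and degradation can erase the signal even with a powerful promoter. The gentler ASV is the starting choice there, particularly with mNeonGreen, which is very susceptible to tagging.

You are carrying over the same GFP on the same multicopy plasmid, so that loss of supply does not arise. AAV reporters are normally easy to measure on plasmids in Salmonella, and your host has the ClpXP protease that the tag needs. Changing to ASV would only make the students wait longer.

Transform, induce and wash as usual, with a nonfluorescent culture for background and an untagged GFP plasmid for comparison. Turnover varies among species and published experience is mixed, so rehearse once before term. Plot background-corrected fluorescence per unit optical density for both reporters, check that the tagged one falls sooner, and use that curve to set the class timetable.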